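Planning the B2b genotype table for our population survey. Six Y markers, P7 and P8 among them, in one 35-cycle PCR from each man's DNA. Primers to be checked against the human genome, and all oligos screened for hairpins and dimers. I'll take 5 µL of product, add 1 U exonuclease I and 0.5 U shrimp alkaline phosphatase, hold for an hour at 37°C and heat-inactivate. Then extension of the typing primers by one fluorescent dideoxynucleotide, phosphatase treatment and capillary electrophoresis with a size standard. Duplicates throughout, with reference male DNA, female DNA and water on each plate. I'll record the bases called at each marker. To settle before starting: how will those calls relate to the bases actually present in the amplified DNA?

Each typing primer anneals immediately beside its marker and receives one terminator complementary to the template. Dye colour identifies the base and mobility identifies the marker. A false call therefore requires either something else to be extended or the right primer to be extended wrongly.

Incomplete cleanup is one route. Surviving PCR primers could become labelled, and surviving dNTPs could let a typing primer run past its site before terminating. However, 5 µL of a typical PCR contains roughly a few nanomoles of dNTPs and picomoles to tens of picomoles of primers. The stated enzyme amounts, given an hour, should handle that load. Heat inactivation protects the extension reagents, and the final phosphatase step deals with interference from unused fluorescent terminators.

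A second possibility is that extension creates extra peaks at P7 and P8, making one allele look like two. This would need a primer to extend on itself, another oligo or a wrong site in the amplicons, giving a substantial peak with both the colour and the mobility of the alternative allele. The oligo screen makes the first two unlikely, six short amplicons offer few alternative sites, and misincorporation is normally far too rare. Template-independent products would also appear in the water and female controls. Nothing given suggests that these two markers are especially vulnerable. If related Y-chromosome copies were co-amplified, two peaks could occur, but both bases would then really be in the amplified DNA.

The calls should therefore match the bases present in the amplified DNA at all six markers, including P7 and P8, normally as one clear allele peak per marker. Small stray peaks outside the allele positions would not alter the genotypes. The table should record each primer's orientation, since a reverse-strand primer reports the complement of the reference-strand base.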